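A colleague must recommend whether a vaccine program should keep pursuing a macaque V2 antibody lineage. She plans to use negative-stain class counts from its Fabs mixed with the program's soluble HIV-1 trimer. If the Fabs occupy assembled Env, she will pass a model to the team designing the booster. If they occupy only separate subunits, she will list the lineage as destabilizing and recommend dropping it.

Class counts arise from the antibody, the chosen Env and whatever dissociation occurs during handling. Her rule credits all three to the antibody. Some macaque V2 Fabs are found solely on protomers with one Env and form clear trimer complexes with another, so she could drop a lineage whose structure is within reach.

The plan needs a second imaging partner, CH505.N156Q SOSIP with chimeric gp41, E64K and A316W. This matters most if the lineage gains neutralization potency when the N156 glycan is absent. She should confirm PGT145 binding ahead of affinity purification, then look for intact trimers by EM ahead of Fab addition, as some N156 mutants bind poorly and are more often non-native.

The word "destabilizing" also needs evidence that protomers increase over an equally incubated sample without Fab. Even then, it would describe the effect on that Env only. Likewise, intact CH505 complexes would not clear the antibody of splitting the program's trimer.

She should keep the lineage under consideration until both tests are done, and send the designers any intact-complex map with its construct identified.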